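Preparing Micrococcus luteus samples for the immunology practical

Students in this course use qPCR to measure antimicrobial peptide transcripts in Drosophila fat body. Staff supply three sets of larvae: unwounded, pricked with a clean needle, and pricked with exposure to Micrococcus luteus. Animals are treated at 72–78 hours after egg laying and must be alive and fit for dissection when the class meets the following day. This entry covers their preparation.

Make every puncture under mineral oil. Larvae pierced in PBS regularly lose gut and fat body through the wound because their bodies are pressurized. Expect the same in a bacterial suspension, even with a fine needle.

1. Rehearse the steps below with a small batch, scoring protruding organs after chilling and survival the next day. The case for oil is qualitative, its mechanism is untested, and these settings are working values.
2. Pipette 50 µL of mineral oil onto about eight stacked parafilm sheets, which cushion the needle. Make separate pools to avoid carrying bacteria between groups.
3. Rinse the larvae and briefly dip the infection group in concentrated bacteria. This coating remains infectious under oil. Pilot the M. luteus dose, since the working value of OD600 10 in PBS comes from Enterococcus faecalis.
4. Move the coated larvae into their pool, and put both control groups straight into clean oil so that handling matches.
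5. Pierce the two wounded groups laterally in abdominal segment 7 or 8, using a tungsten tip of about 1 µm. Keep the site submerged so that the organs stay inside.
6. Hold all three groups in oil on ice for ten minutes. Cold probably restrains contractions as the wound starts to close.
7. Remove larvae with extruded tissue, because their organs are damaged. If there are many, check oil coverage first and needle depth second. Put the others on fresh food.
8. On class day, issue wounded larvae only if they have a melanized clot at the site, which confirms the puncture.
9. Verify infection by measuring bacterial 16S rRNA against a host reference transcript, using uninfected larvae to establish the background from gut flora. Peptide induction alone is insufficient because clean wounds also activate immune signaling. Supply both controls for every sampling time.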